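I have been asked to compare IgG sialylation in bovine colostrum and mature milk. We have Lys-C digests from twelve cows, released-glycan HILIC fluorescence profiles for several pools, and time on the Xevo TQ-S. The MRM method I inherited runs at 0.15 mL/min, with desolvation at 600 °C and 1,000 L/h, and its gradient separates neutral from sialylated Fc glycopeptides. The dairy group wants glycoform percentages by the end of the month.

A glycopeptide that sheds sialic acid in the source takes on the mass of a smaller glycoform, so my sialylation figures could read low. My instinct is to lower the cone voltage, but on this instrument the damage can come from spraying and drying. A flat cone ramp would not clear the method.

I need a readout first. At the sialylated parent's retention time, I will integrate the parent (P) and the form missing one sialic acid (D), using the m/z 138 product, and calculate F = D/(D + P).

The main job is to vary desolvation temperature, gas flow and capillary voltage together, in a factorial with repeated center points near 400 °C, 400 L/h and 3 kV. I expect heat and gas to matter most. I will model F and parent signal, then take the lowest F that leaves enough signal. If cone and offset do not move F, I can tune them for sensitivity.

Those starting values come from one peptide on one instrument model, so my own F decides. Finally, I will derive response factors from some HILIC pools and validate on the others.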